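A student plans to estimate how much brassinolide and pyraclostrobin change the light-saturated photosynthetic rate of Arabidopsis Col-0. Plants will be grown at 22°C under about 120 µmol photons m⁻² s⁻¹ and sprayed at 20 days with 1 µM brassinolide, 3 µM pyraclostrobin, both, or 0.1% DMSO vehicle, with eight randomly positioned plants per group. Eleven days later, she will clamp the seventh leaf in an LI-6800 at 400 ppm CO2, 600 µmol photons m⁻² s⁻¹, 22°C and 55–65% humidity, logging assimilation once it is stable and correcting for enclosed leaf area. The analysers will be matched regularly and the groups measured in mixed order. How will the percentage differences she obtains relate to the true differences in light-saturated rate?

If her percentages came out wrong despite matched analysers and mixed measurement order, I would look first at the fixed light intensity. A treatment that raises photosynthetic capacity could also raise the light needed for saturation, so its benefit would be understated, and none of her controls would reveal that.

How large could that be? Col-0 grown at 120 µmol photons m⁻² s⁻¹ has thin, low-capacity leaves, and 600 is five times its growth light, normally on or near the plateau. As a rough illustration, if controls reached 95% of their maximum and treated leaves 93%, a true 15% gain would read as about 13%. Any shortfall shared by the groups cancels in the ratio. Serious distortion would need treated leaves to behave like sun-grown leaves, which is unlikely after these sprays under the same dim lighting. Waiting for stable assimilation also takes care of differences in induction speed.

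I expect her percentages to track the true differences in light-saturated rate closely, for that leaf at 400 ppm CO2, with at most slight compression of any gains. The plan is sound as it stands.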